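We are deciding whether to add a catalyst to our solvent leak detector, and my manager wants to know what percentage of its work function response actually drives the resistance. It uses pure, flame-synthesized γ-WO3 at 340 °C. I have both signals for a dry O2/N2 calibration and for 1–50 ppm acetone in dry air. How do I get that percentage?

A percentage taken straight from the oxygen calibration could be an artifact. On this oxide, resistance can vary non-monotonically with work function, perhaps through molecular oxygen adsorption, though evidence is sparse. Trust that calibration only if both signals climb reversibly with oxygen and ln R is linear in φ.

Failing that, fit just the acetone points to ln(R/R_air) = Δφ/(mkT), where kT is 53 meV. If they are linear, base your decision on m, with values near one suggesting ordinary depletion control. An exact percentage needs an independently validated reference.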